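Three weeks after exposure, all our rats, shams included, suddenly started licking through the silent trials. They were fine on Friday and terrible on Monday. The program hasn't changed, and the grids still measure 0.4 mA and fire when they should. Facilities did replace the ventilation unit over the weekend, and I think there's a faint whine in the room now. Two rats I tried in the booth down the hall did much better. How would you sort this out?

The new ventilation unit is very likely filling in your silent trials. The rats learned that sound means it is safe to lick, and now there is always a sound. The timing, the affected shams and the improvement down the hall all fit. Pause testing in that room now, because shocks delivered during what they hear as sound could erode the discrimination.

Record inside each chamber at head height during a silent trial, and compare the spectrum with the other booth. Use a microphone that reaches at least 50 kHz, ideally 80 kHz, since rats hear well into the ultrasonic range and an ordinary sound meter or phone will miss it. A bat detector will do for a first look. Ask facilities to switch the unit off briefly, and see whether the peaks vanish. Then run a few shams with it off and on, in short sessions without shock. Recovery with it off would settle the matter.

If the unit is responsible, show facilities the spectrum and ask them to check the variable-frequency drive, bearings and any whistling dampers. Meanwhile, seal cable holes and door gaps, and fit lined baffles to the chamber air inlets, since high frequencies are fairly easy to block. Don't add masking noise, which would also remove the silence. If the sound persists with the unit off, look for a newly installed ultrasonic occupancy sensor, then unplug nearby electronics in turn and listen for speaker hum. If the room proves quiet, check whether the rats were unusually thirsty after a change in weekend watering, although the booth result makes that less likely.

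Unless the fix is quick, move the whole cohort down the hall, recalibrate the stimuli and allow a few sessions to settle. Resume scoring when the shams are back at their earlier level, and treat both groups identically throughout. Exclude all sessions from Monday until then, document the interruption, and save a background spectrum to check against weekly.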